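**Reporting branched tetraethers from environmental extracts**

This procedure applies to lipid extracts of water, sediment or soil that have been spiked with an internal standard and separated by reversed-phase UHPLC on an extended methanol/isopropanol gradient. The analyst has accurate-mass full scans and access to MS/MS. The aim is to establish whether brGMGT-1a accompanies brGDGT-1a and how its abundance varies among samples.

1. Mark the brGDGT-1a apex (m/z 1022.010), because relative timing transfers better than absolute timing.
2. Examine m/z 1019.994 immediately afterwards, then elsewhere. Anticipate a split peak lagging by approximately 0.4 and 0.7 minutes. This step matters most: isoprenoid GMGTs run ahead of their unbridged forms, and borrowing that order would leave brGMGT-1a outside your window.
3. Hold mass tolerance near 3 ppm, because only about 9 ppm separates brGDGT-1a from the bridged lipid's second carbon-13 peak.
4. Collect fragment spectra for all candidates. The bridge hinders loss of a whole alkyl chain, which distinguishes the target from brGDGT-1b of identical formula.
5. Compare normal-phase and reversed-phase distributions for a characterised brGMGT-bearing extract, and note your own lags. Evidence for the spacing is limited to one method, and column, gradient or sample type may alter it. Validate more methylated homologues individually.
6. Add both confirmed peaks, leaving their isomer identities open. Include protonated, ammoniated and sodiated ions, since the signal divides among them, and scale to the internal standard. Without response factors, use the values only to compare samples.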